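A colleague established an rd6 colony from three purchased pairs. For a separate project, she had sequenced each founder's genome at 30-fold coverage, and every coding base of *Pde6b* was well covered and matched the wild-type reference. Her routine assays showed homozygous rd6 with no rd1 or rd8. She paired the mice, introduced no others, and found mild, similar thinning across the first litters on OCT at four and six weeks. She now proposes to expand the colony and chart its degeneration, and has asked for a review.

A genotyping result describes only the DNA that was actually read. An rd1 assay reads *Pde6b* exon 7 and therefore says nothing about rd10, the c.1678C>T change in exon 13. That gap matters when purchased rd6 founders have had only the routine panel. Unrecognized carriers can then produce homozygous young whose outer nuclear layer disappears by six weeks, making MFRP loss seem far more destructive than it is.

Here, the DNA that was read includes exon 13. All six founders have well-covered, wild-type sequence throughout the *Pde6b* coding region, and no other mice have entered the colony. There is no rd10 allele for the offspring to inherit. A separate Sanger assay would repeat an answer she already has, so her proposal should go ahead in the ordinary way.

1. She should file the founder genotypes with the pedigree and keep the remaining DNA frozen.
2. She should expand the line from the present rd6 homozygotes, recording the parents of each litter.
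3. She should choose the imaging ages in advance and include wild-type controls matched for age, sex, background and housing.
4. She should measure outer retinal thickness at the same distance from the optic nerve each time, with the reader unaware of genotype.
5. She should average both eyes to give one value per mouse per visit, then compare the groups over time, allowing for repeated measurements and shared litters.
6. She should continue normal colony care, which includes genotyping any future import and looking into any pups that differ sharply from their siblings.

The early scans agree with the genotypes, since they show mild thinning throughout and no severely affected subset. She can interpret these measurements as the expected slow rd6 degeneration. The review recommends expansion as proposed, with no retesting or replacement of founders.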